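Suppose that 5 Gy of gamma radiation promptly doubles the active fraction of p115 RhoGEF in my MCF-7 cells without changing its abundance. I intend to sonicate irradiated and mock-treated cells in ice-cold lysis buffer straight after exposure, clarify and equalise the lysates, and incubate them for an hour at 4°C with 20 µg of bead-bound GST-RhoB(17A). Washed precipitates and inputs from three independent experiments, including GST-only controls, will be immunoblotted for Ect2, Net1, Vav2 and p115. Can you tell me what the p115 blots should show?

The 17A substitution makes RhoB bind nucleotide poorly, mimicking the intermediate that active exchange factors hold tightly. Since p115 acts on RhoB as well as RhoA, its recovery should follow the amount available in the active state.

Lysis could in principle erase that difference. Sonication can heat the sample, detergent disperses membrane partners, and phosphatases can work during the hour of binding. To hide a doubling, though, these would have to reverse most of the activation or activate much of the resting pool. Brief sonication and cold incubation in mild detergent with protease and phosphatase inhibitors are normal conditions for this assay, and capture itself stabilises the bound protein. Some narrowing is possible, but I wouldn't expect the difference to vanish.

The bait could also become limiting. Magnesium in the buffer and GTP from the cells would help release exchange factors from wild-type RhoB, but the mutation largely prevents that. Your 20 µg is roughly 400 pmol of fusion protein, against perhaps a few picomoles of relevant exchange factors per milligram of lysate. Even if only a tenth is properly folded, Ect2, Net1 and Vav2 are unlikely to crowd out p115.

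Finally, GST and the beads could retain p115 regardless of activity. Background equal to the specific mock signal would reduce a twofold change to 1.5-fold. Clarification and washing should keep it well below that, and your GST-only lanes would reveal it.

You should therefore see a p115 band roughly twice as strong in the irradiated RhoB(17A) precipitate as in the mock precipitate, equal p115 bands in the inputs, and little or nothing with GST alone. With unsaturated exposures, the precipitate-to-input ratio should rise about twofold across your three experiments.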